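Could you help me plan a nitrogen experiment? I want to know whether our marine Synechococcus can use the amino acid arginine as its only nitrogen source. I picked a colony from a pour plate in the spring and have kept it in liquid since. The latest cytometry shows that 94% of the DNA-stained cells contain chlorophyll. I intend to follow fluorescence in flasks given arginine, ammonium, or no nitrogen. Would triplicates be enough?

A growth curve now could credit Synechococcus with work done by the other 6%, which may release ammonium from arginine. Replication cannot fix that, so first obtain bacteria-free clones.

Another pour plate may carry swimmers along, and isolated cells often fail in liquid. Instead, seed 0.3% seawater agarose with 100,000 live helper bacteria per mL, such as Henriciella, including Pro99 nutrients, 1 mM fresh sulfite, and 6 mM bicarbonate. Set a 0.2 µm polyethersulfone membrane on top, so that only their chemical support reaches your cells. Immediately spot 10 µL drops averaging 1.25, 2.5, and 5 cyanobacteria. Dry them fully in the hood, which keeps contaminants from swimming, then seal and incubate for four to six weeks.

Colony numbers close to those inputs support single-cell founders. Pick generously from the sparsest spots, keeping clones that leave marine broth clear for three days and show no unpigmented SYBR-stained cells.

Then run your three treatments on several clones, staining again at the end. The ammonium flasks will show whether they can grow without helpers at all.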